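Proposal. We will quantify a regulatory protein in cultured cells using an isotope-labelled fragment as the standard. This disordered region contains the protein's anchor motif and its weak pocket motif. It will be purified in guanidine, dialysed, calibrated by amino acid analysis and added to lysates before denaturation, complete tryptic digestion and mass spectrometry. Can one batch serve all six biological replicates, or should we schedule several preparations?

Review. Carbamylation is a familiar objection to standards made in denaturant, but it arises from urea, and you use guanidine. I also paused over unfolding a molecule whose two binding sites work together. Cooperation that relies on shape can be lost during preparation, and in fragments like yours the weak motif may then engage its pocket poorly while the anchor still binds. Every replicate would inherit that defect.

It may well happen to this batch, but it would matter only if you measured binding. You will denature and digest both standard and sample, so the peptide ratios cannot depend on their earlier conformations. Keep the guanidine purification and make one batch. Freeze single-use aliquots, add the same amount to each lysate, and spend your replication on independent cultures.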